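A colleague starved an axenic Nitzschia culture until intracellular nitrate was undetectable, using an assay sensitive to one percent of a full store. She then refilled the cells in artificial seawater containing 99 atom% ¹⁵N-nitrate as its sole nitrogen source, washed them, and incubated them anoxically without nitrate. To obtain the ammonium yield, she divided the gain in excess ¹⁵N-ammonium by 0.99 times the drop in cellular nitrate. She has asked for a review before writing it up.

Data like these come from two assays, one following all the nitrate that cells consume and the other following only labeled nitrogen into ammonium. The two are linked by the ¹⁵N fraction of the internal pool. Trouble arises when starvation ends before that pool is empty. Old nitrate then dilutes the tracer, sometimes by about half, and its unlabeled products look like a hole in the budget. In that case, one must measure the pool's labeled fraction at the start of incubation and divide the labeled products by it.

Here, nitrate was undetectable before refilling, so any carryover was below about one percent of a full store. Everything added afterward came from the tracer, and the axenic culture contained no nitrifiers to make more. The pool therefore had essentially the tracer's enrichment, and any residual error is about one percent of the yield or less.

Her calculation is sound. She should report the ammonium gain divided by (0.99 × nitrate consumed), with the usual replicate uncertainty, and mention the depletion measurement in her methods.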